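Anyone testing an antiviral coating would assume that bare steel makes a fair blank. But over long wet contact, steel itself can sharply reduce the recovery of some viruses. A working coating then scores almost nothing against it, and shows its worth only under conditions, such as brief drying, where steel is inactive. Whenever the blank consumes the signal, little is left for a treatment to claim.

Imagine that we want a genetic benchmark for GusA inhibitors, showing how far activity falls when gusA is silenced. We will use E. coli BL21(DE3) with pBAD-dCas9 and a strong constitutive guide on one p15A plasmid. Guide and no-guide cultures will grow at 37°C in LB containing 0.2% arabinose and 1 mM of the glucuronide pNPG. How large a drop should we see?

Ask whether this blank is really idle. The guide is our coating, and the sugar-fed culture is the steel beneath it. Arabinose at that concentration leaves GusA activity low even with glucuronide present, probably by catabolite repression. We should therefore see a small drop from an already low starting point. Our benchmark would undersell silencing, and could make an ordinary inhibitor look impressive beside it.

We need conditions in which the blank keeps its signal, and here that means leaving arabinose out from the start. You couldn't deduce this from the steel, but uninduced pBAD in this construct makes enough dCas9 for about 100-fold knockdown, even when a blot shows little protein. Grow both strains for three hours with 1 mM pNPG and no added sugar. Wash, permeabilize, and measure rates per unit of cell density. Check that pNPG raises the control roughly 100-fold, then take control activity divided by guide activity as your benchmark.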